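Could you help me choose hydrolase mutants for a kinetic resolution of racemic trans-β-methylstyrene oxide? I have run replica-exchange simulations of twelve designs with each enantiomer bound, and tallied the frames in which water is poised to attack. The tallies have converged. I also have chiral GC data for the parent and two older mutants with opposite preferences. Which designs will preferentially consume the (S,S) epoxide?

Keep all twelve, and compare their transition states. With phenyl on a reacting carbon, your tallies may do no better than chance. The deciding clashes and ring conjugation apparently emerge only at separations shorter than classical simulations reach, however thoroughly they sample.

1. Cut out 300–350 atoms covering substrate, water, catalytic residues and pocket lining. Protonate according to the mechanism, cap with hydrogens and fix selected boundary atoms.
2. Optimize reactant complexes and transition states at B3LYP-D3(BJ)/6-31G(d,p), covering both enantiomers and both carbons.
3. At that level, obtain frequencies, zero-point energies and SMD solvation (dielectric 4). Add both corrections to 6-311+G(2d,2p) single points.
4. Using each enantiomer's lowest transition state, calculate ΔΔE = E(R,R) − E(S,S). The selectivity factor is roughly exp(ΔΔE/RT). Favor large positive gaps with accessible barriers.

Start with your three measured enzymes, because support for this approach is narrow and retrospective. Require the observed reversal, and treat gaps within your errors, probably several kJ/mol, as ties. Trust the direction more than the magnitude.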